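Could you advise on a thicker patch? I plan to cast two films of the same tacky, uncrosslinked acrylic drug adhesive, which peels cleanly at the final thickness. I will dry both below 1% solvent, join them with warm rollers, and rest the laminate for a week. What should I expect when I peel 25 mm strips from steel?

Trapped solvent is the usual fear with thick patches, but you are drying each film before joining them. More interesting is that peeling will load a seam, and layers that only rest against each other can part when pulled. Separately cured silicone adhesive can leave an acrylic matrix this way and stay on the skin, which is why it is coated as a liquid and cured in place.

That failure needs a lasting weak boundary. Your films are the same uncrosslinked polymer, well above its glass transition, so their chains mingle across the contact and the seam heals. Expect the strips to peel as a single layer. Laminate as planned and run your normal peel test.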